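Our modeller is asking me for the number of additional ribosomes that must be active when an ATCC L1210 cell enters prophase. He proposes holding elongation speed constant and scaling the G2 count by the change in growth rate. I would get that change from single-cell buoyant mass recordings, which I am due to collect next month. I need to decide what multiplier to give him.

A multiplier taken from mass slopes would turn swelling into ribosomes. Translation does increase in these cells during prophase, but the swelling inhibitor EIPA abolishes the extra mass accumulation without altering it. The inhibited slope will not do either, since it could understate synthesis.

I will record with and without 10 µM EIPA, present from 1–4 hours before mitosis, and use 10-minute O-propargyl-puromycin pulses to confirm that translation matches between conditions. He will get the untreated prophase-to-G2 labelling ratio as his multiplier, with mass gain listed separately.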